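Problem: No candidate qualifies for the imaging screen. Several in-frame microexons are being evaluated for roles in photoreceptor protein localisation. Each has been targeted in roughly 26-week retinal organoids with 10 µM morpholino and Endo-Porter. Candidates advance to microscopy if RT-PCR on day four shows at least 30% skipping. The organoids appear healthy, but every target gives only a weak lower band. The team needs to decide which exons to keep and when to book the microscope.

Cause: Skipping in mature retinal organoids can increase for weeks after a low dose. An oligo that looks poor on day four may remove the exon from around a third of transcripts by day 28, or from more than half if supplied weekly. An early cutoff can therefore discard usable candidates.

Remedy: Retain the candidates and move the decision to day 28. Treat parallel groups once or every seven days at 10 µM, with control oligos on identical schedules, and note each medium change. Sample along the way, dividing skipped product by the sum of skipped and full-length products, and compare with age-matched controls. Give borderline candidates that are still improving extra time or another dose. Book microscopy for the fourth week onward.

Caution: Do not raise the concentration just to meet the old deadline. Early bands strengthen at 25 µM and above, but so does toxicity, which could itself disturb localisation. The slow rise has not been established across many exons or cell lines, so use the intermediate samples to check each target.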